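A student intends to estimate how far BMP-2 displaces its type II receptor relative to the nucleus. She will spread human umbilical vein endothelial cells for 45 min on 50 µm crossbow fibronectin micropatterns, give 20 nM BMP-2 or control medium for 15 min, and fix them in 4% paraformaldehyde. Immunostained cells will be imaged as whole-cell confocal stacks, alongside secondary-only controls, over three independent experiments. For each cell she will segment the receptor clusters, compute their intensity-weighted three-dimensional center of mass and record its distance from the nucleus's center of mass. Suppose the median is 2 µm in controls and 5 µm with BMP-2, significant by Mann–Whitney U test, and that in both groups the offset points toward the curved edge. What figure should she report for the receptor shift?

The quantity measured is the length of a vector from the nuclear center to the receptor center of mass. Subtracting two such lengths gives a displacement only when the vectors point in roughly the same direction. Offsets on opposite sides of the nucleus would imply a 7 µm shift, but here both point toward the curved edge, so subtraction is appropriate. A shared vertical offset of 1 µm would raise the estimate only to about 3.2 µm.

A second concern is that BMP-2 might scatter the receptors more widely and so mimic movement. Symmetric spreading leaves the expected center of mass unchanged, although it makes each cell's estimate noisier, which inflates an unsigned distance. As a rough example, 100 similarly bright clusters scattered by 10 µm along each planar axis give about 1 µm of uncertainty per axis. That adds only a few tenths of a micrometer to a 2 µm offset, and less to a 5 µm offset. Producing 5 µm from scatter alone would require a handful of dominant clusters, and the added offsets would point in random directions. Spreading preferentially toward the curved edge would be a real net redistribution.

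She should report a shift of about 3 µm toward the curved edge, stated as an increase in the median receptor-to-nucleus offset from 2 to 5 µm, with a confidence interval reflecting the three experiments. This describes the receptor population's position relative to the nucleus, rather than the distance traveled by individual receptors.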